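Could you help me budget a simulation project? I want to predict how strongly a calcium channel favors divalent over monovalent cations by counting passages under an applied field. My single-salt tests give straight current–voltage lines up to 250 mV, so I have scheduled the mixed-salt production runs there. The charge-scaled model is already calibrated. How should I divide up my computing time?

Spend most of it on mixtures at about 100 mV or less. Your straight lines cannot justify 250 mV, because a single salt never tests whether calcium blocks sodium. That block creates the selectivity, and by 200 mV the simulated preference can be underestimated more than tenfold.

Choose the field so that the scaling factor multiplied by the input field and box height equals your target voltage. Budget tens of microseconds across replicates. For a CaV1-like pore, expect only a few calcium crossings per microsecond and far fewer sodium crossings. The sodium count will dominate your uncertainty, so give a confidence interval with every ratio.

Reserve some time for calcium-free controls at each voltage. Adding calcium should occupy the filter and sharply reduce sodium conductance if the block is working.

You can keep a short 250 mV series, but report it separately. Evidence on where selectivity fails is limited and may not transfer between channels or force fields, so the two series will be your own check.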